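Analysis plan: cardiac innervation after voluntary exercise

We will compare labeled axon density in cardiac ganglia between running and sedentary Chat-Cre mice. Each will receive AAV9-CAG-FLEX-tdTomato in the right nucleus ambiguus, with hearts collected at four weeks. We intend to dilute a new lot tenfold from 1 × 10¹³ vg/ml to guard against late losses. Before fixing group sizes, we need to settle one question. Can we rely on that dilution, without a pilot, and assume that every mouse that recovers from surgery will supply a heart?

No. The diluted vector labels axons in immunostained cardiac ganglia, but it has not been shown to be safer. Bench experience is that AAV in the ventrolateral medulla can make mice suddenly ill two to three weeks after injection, for unknown reasons. That falls before our endpoint, so a count of surgical recoveries could overstate our final sample.

Pilot. A few Cre-positive mice will receive this lot at 1 × 10¹² vg/ml, as three 50 nl injections totaling 1.5 × 10⁸ vg. We will record weight, breathing and activity daily for all four weeks, applying humane endpoints, and then immunostain medulla and heart.

Decision rule. Late decline or neuron loss will prompt a lower dose or a different lot or promoter. If mice are healthy but unlabeled, we will examine targeting and staining before increasing the dose.

Main cohort. Daily observation will again run until collection, and every removal will be reported by group and day. We will fix group sizes and begin enrollment once the pilot yields healthy mice with labeled cardiac axons.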